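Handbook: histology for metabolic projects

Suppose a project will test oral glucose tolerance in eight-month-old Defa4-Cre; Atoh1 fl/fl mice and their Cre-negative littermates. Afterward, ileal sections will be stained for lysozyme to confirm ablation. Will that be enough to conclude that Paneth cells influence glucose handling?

No. With age, this cross loses all small intestinal secretory lineages, including hormone-producing cells, while colonic specification persists.

1. Collect both regions from both groups at eight months, because timing needs checking locally, especially without inflammation.
2. Add Alcian blue/PAS and enteroendocrine and tuft markers, because lysozyme disappears whether the loss is narrow or broad.
3. Match the claim to the counts, since any missing lineage could contribute. Credit Paneth cells if the others are intact. Otherwise, report small intestinal secretory cell loss.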